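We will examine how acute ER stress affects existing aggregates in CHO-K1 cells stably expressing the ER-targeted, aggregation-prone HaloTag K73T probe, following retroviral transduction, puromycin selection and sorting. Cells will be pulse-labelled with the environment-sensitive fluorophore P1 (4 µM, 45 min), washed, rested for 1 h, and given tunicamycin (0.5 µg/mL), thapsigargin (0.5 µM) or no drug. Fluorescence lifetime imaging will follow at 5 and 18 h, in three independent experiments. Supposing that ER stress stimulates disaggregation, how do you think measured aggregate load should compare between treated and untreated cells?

Let's follow the label. P1 attaches covalently to the probe present during the pulse, and the wash and hour's rest clear most free dye. We are therefore watching an existing cohort of protein. Anything made after drug addition is essentially dark, so neither stress-induced slowing of translation nor misfolding of new probe contributes much directly. The lifetime then tells us whether labelled molecules sit in an aggregated or a soluble environment.

Where else can that cohort go? Untreated CHO cells may divide roughly once in 18 hours, while stressed cells slow down, so the controls could end up with about half as much label per cell. That would distort a brightness comparison, but division shares out both forms, and lifetime is largely independent of concentration provided we collect enough photons. At 5 hours, dilution is small anyway.

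Selective removal matters more in principle. If stress speeds secretion or degradation of soluble probe, the remainder looks more aggregated, which works against our predicted effect. If ER-phagy removes aggregates, it mimics the effect. To dominate, either would have to remove a substantial share of an ER-targeted protein, which is less likely by 5 hours. Total labelled probe on a fluorescent gel would show such a loss.

Finally, could the drugs change lifetime directly by altering the ER environment? Tunicamycin blocks glycosylation of new proteins, leaving our existing cohort chemically unchanged, and thapsigargin drains calcium. Either might alter crowding somewhat, but that should affect the dye much less than being packed inside an aggregate. Agreement between two such different drugs would also argue against a drug-specific artefact.

We should therefore measure a lower aggregate load with both tunicamycin and thapsigargin than in time-matched untreated cells, with lifetimes shifting towards the soluble-probe value and a smaller fraction of signal classed as aggregated. The difference may be emerging at 5 hours and should be clearer at 18, as chaperones such as BiP accumulate.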